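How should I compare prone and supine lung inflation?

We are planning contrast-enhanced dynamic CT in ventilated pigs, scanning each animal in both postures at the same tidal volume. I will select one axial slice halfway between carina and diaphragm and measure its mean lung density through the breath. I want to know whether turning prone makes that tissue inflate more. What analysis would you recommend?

Most people would subtract inspiratory from expiratory density and attribute any difference between postures to inflation. However, a stationary slice samples different tissue as the lung moves. In ventilated pigs scanned with contrast, density at that level climbs towards the head, and caudal movement probably conceals part of the fall. Findings aren't uniform across labs, and turning the animal could alter both the profile and the movement, so examine each posture yourself.

In a few pigs, record three contiguous 5 mm slices at once during ventilation, with yours in the middle. Keep your normal contrast and segmentation. Compare mean densities within each breath phase, posture and injury group, and track a bronchial fork for direction.

With caudal movement, denser cranial lung makes the fall probably conservative, whereas less dense cranial lung may inflate it. A level profile suggests little motion bias. Even two conservative falls need not be understated equally.

Publish both falls without correction as fixed-plane changes. If profiles or movement differ between postures, don't credit a small difference to inflation alone.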